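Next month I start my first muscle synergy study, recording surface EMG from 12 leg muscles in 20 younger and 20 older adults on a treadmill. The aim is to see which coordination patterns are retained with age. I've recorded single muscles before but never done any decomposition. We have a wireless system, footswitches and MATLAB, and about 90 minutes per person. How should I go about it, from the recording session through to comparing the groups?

I'd extract synergies from each person by non-negative matrix factorisation, then ask whether the age groups differ more than people within a group do. Pilot the whole pipeline on two people first.

1. Allow 40 minutes for consent and electrodes, following SENIAM placement. A good set on one leg is tibialis anterior, soleus, both gastrocnemii, peroneus longus, vastus medialis and lateralis, rectus femoris, biceps femoris, semitendinosus, and gluteus medius and maximus. Check each with a resisted contraction.
2. Sample at 1,000 Hz or more with synchronised footswitches. Give at least six minutes of familiarisation, then record two minutes each at preferred speed and a common speed, such as 1.0 m/s, because speed affects activation. Use a safety harness, since holding the rails alters the EMG.
3. Band-pass at about 20 to 450 Hz, rectify, and low-pass at 10 Hz using filtfilt, setting negative values to zero. Keep filters identical throughout, as smoothing affects synergy counts.
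4. Resample 30 clean strides to 100 points each and concatenate them. Scale each muscle to its median stride peak so that large signals don't dominate.
5. Run nnmf on the 12 by 3,000 matrix for one to eight synergies, with 50 replicates to avoid poor local solutions. Take the fewest giving 90% variance accounted for, typically four or five, and check that conclusions survive other thresholds.
6. For comparison, extract the same number from everyone and match them by cosine similarity, since their order is arbitrary. Compare weights and activation timing and width, permuting age labels across participants. Split-half agreement within people shows how much mismatch is just noise.

If matching is ambiguous, hold the younger group's weights fixed and reconstruct each older person's EMG with lsqnonneg. A fit as good as that for held-out younger adults supports retention. Where older adults need fewer synergies, check whether two have merged before calling one lost.

Inspect the walking signals before removing any electrodes, while a repeat still costs only two minutes.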